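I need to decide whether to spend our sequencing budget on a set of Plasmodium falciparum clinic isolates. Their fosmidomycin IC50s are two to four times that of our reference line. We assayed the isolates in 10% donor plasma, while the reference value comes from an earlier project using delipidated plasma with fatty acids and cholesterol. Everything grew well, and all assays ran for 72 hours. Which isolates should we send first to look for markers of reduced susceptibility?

Hold the shipment, because the media could explain the whole gap. Parasites under fosmidomycin salvage lipid, probably geranylgeraniol, and 10% plasma provides enough to protect them. Delipidation lowers the IC50 roughly threefold even when untreated growth looks normal. That estimate is thinly supported across strains, so do not simply divide your values by three.

First, split each donor's plasma. Delipidate half, dialyze it, and supplement its medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Test the reference in both together, centering the delipidated series on a third of the expected whole-plasma IC50, with twofold steps spanning sixteenfold each way. The geometric mean of the donors' whole-to-delipidated IC50 ratios estimates the medium's contribution.

Next, and most importantly, retest the isolates beside the reference in identical plasma and red cells. Rank them by IC50(isolate)/IC50(reference), and sequence those that remain reproducibly high.

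A shared lipid-rich albumin medium would also match conditions, but both it and delipidated plasma still permit salvage. Neither reveals susceptibility without that protection, and none of these values establishes clinical resistance.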